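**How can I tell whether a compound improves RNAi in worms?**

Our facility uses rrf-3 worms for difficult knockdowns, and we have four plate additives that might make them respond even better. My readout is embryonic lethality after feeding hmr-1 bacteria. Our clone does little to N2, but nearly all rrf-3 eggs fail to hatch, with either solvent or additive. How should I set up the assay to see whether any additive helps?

**Best answer:** Bring the solvent control down to low lethality by swapping a little of the RNAi culture for empty-vector culture.

Habit from compound testing suggests logarithmic steps. However, your N2 result hints that even rrf-3 only just reaches the knockdown needed to kill an embryo. A nearly complete phenotype of that kind can almost vanish at two-thirds strength, leaving every diluted point of a log series blank.

Adjust both cultures to the same optical density. Take 1,000, 850, 750, 670 and 500 µL of RNAi culture and bring each to 1 mL with vector culture. Test rrf-3 on solvent plates and use the richest mixture giving around 5–20% dead eggs. You only want to detect a rise, so there is no need to find the midpoint. Dilute further only if half strength still kills most eggs.

Run additives and solvent together from one bacterial mixture, including vector-only plates for each additive to catch toxicity. Recheck hits with another weak clone. I am extrapolating from slim evidence on a different clone, so check the curve before spending your compounds.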